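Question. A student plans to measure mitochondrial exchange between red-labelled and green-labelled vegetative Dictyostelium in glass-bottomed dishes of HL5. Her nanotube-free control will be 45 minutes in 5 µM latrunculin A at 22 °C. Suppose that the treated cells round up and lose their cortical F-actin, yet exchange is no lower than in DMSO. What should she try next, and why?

Model answer. A spoiled drug stock is the usual suspect, but rounding and loss of the cortex would show that it is active.

Those signs, however, report on the drug's target, whereas the control is supposed to lack a structure built partly from that target. Wherever one stands in for the other, a control can fail unnoticed, because the structure may persist on some other support.

Dictyostelium nanotubes form in 5 µM latrunculin A, possibly relying on microtubules. Her control would therefore still have the route that it was meant to exclude, and she could wrongly decide that tubes contribute nothing. Switching to latrunculin B would be no help, since at 10 µM it multiplies tubes about 25-fold, and those tubes can contain mitochondria.

She should try 50 µM cytochalasin D, kept present for the 45 minutes. To validate it, she needs four arms with equal DMSO: vehicle, cytochalasin D, 10 µM latrunculin B, and both drugs. She should count connections above the glass in live z-stacks, covering about 1,000 cells per arm. Latrunculin B should give many tubes, and both cytochalasin arms essentially none. She can then subtract exchange under cytochalasin D from that under vehicle, reporting it as cytochalasin-sensitive because the drug can also impair movement and engulfment.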